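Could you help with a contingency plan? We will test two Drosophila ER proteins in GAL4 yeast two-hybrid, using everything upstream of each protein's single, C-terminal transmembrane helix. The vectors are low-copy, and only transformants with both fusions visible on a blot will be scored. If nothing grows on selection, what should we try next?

Most people would blame expression, but your blot requirement covers that. I'd look at how much of the natural arrangement reaches the assay. Partners that rely on nearby structures for extra contact or orientation can seem indifferent to each other without them. Some antibody fragments, for instance, recognise a receptor on cells only when a drug is bound, possibly because they were selected with traces of it present. Your missing ingredient could be the helix and its membrane, in which case you would write off a real pair.

Plant tail-anchored ER proteins can give specific GAL4 signals when whole and none after anchor deletion. Whether fly proteins do so needs checking, so I'd build full-length versions now and treat them as primary. Retain the native stops, attach GAL4 domains N-terminally, and swap bait and prey. Plate them beside your truncations, with empty vectors and an unrelated anchored ER protein as controls. Growth confined to the intact pair would point to the anchor region. If everything stays blank, move to split-ubiquitin.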